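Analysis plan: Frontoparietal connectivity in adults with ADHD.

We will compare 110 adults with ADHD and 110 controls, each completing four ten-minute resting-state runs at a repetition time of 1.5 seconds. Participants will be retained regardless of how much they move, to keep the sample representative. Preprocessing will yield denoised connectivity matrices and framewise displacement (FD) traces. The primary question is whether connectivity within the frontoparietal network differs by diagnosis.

The conventional model covaries mean FD, which cannot distinguish sustained jitter from isolated jerks and so may leave group differences in motion uncontrolled.

We will therefore summarize every trace by its mean, median, standard deviation, skewness, log maximum, fitted gamma shape and log scale, and three Hurst indices (MATLAB's wfbmesti). Maximal overlap wavelets will supply the proportion of variance in levels 3–5 (about 0.01–0.08 Hz) and the log variance ratio of levels 1–2 to level 6.

Run-averaged, standardized features will enter principal component analysis, with loadings checked across split halves. Five component scores will be the initial covariates. We will regress them from connectivity and test whether the features predict what remains, using partial least squares with permutations. Components will be added until prediction is undetectable, because the evidence for five is preliminary.

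Diagnosis will be tested against each component and feature. We will report its connectivity effect under both mean FD and component adjustment, noting that adjustment can remove real ADHD variance. A surviving effect will be called robust to measured motion, with respiration and global signal remaining possible explanations.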